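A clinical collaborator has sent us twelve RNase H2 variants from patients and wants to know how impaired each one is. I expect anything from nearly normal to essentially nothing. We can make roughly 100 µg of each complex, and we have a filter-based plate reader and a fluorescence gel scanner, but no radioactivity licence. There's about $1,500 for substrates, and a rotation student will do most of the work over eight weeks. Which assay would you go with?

I'd use a fluorescence dequenching plate assay, with gels for the weakest variants. Order an 18-mer DNA containing one ribonucleotide and a 3' fluorescein, plus 5' dabcyl and unlabelled complements. These should fit your budget, HPLC purified, and suit standard fluorescein filters.

Start with 250 nM duplex in 50 mM Tris pH 8, 60 mM KCl, 10 mM magnesium chloride and 0.01% BSA. Have the student dilute each enzyme from 100 nM to 10 pM and compare initial rates per enzyme on three days, with wild type on every plate.

For nearly dead variants, incubate the unquenched duplex for hours and scan a 20% urea gel. Purify a catalytically dead control alongside to reveal contaminating nucleases. If a variant looks normal, check its thermal stability, since some patient mutations mainly destabilise the complex.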